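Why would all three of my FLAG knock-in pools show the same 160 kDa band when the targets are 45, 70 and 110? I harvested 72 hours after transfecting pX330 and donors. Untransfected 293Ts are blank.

That band is almost certainly Cas9. pX330 encodes SpCas9 with an N-terminal 3xFLAG tag, which runs at about 160 kDa and is still abundant 72 hours after transfection. All three pools received it, and the untransfected cells did not. To confirm, probe with anti-Cas9 or run cells transfected with pX330 without donor.

The missing 45, 70 and 110 kDa bands don't yet mean the knock-ins failed. Often only a few percent of alleles in an unselected pool are correctly tagged, and endogenous expression is usually far below that of plasmid-driven Cas9.

I would keep the pools and proceed like this:

- Check editing now by PCR across both junctions, pairing a primer in the tag with one outside the homology arm so that leftover donor isn't amplified. Include a donor-only control if you can, and sequence the products to confirm the reading frame.
- Passage until 10 to 14 days after transfection to dilute out Cas9, freezing a backup along the way. Then blot 30 to 50 µg of lysate with a longer exposure. Persistent Cas9 signal suggests some cells have integrated the plasmid.
- For an earlier look, rerun your current lysates and cut the membrane at about 130 kDa, imaging the lower part alone. Cas9 fragments can also carry FLAG, so trust only bands specific to one pool and absent from the pX330-only control.
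- If PCR is positive but the blot stays blank, enrich by FLAG immunoprecipitation from 0.5 to 1 mg of lysate, or isolate clones and screen them by PCR.

If junction PCR is negative, check cutting by sequencing across each target site and analysing with TIDE or ICE. Poor cutting calls for a new guide. With good cutting, check that the insertion lies within about 10 bp of the cut and that the donor disrupts the guide site or PAM. For any repeat, Cas9 ribonucleoprotein without a FLAG tag avoids this band altogether.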